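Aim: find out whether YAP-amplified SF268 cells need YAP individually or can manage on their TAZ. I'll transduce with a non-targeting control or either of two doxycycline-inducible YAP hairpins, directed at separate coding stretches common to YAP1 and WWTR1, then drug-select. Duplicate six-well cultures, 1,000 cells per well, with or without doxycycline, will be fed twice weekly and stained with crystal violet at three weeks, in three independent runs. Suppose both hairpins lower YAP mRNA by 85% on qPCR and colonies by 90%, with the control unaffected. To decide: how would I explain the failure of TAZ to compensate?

Let's draw the two transcripts and mark where the hairpins bind. YAP1 encodes YAP, and WWTR1 encodes TAZ. Both hairpins are directed at stretches common to the two, so each should silence TAZ along with YAP. We call them YAP hairpins, but our qPCR has only measured one of their two targets.

Could enough TAZ survive to make this a fair test? Knockdown can differ between transcripts, because of local structure or mismatches, but we would need both hairpins to largely spare WWTR1 while removing 85% of YAP1 mRNA. With shared target sequences, that is unlikely.

We might also worry that the hairpins kill through unrelated genes. Two separate sequences giving the same 90% loss make chance seed effects an unlikely explanation, and the unaffected control argues against toxicity from doxycycline or hairpin expression in general. That agreement gives us no protection against TAZ silencing, however, because it is built into both. Cells that need YAP specifically and cells that can manage on either protein would give us the same empty wells. The amplification makes YAP dependence plausible, but it cannot tell us which case we have.

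So we have no failure of compensation to explain yet, because we most likely removed TAZ too. The result supports a need for YAP/TAZ activity in colony formation and leaves the individual requirement open. We should first blot for both proteins after induction, expecting both to fall. Then we repeat the assay with two YAP1-specific hairpins, confirming that TAZ is preserved, alongside TAZ-only and combined knockdowns. Adding back hairpin-resistant YAP or TAZ at near-endogenous levels in the existing lines would also separate them. Only if colonies still collapse with TAZ intact should we ask why it cannot substitute.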